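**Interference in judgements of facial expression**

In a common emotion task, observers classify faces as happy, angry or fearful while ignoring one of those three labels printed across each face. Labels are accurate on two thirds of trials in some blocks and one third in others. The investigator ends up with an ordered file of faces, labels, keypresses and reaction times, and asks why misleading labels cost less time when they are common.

Start by tracing each label's history. Seeing ANGRY tends to bring back the key pressed when ANGRY last appeared. In mostly accurate blocks, that key is right on two thirds of congruent trials but only one sixth of incongruent trials. In the other blocks, both rates are one third. This imbalance creates a block difference of about half the matching benefit. Customary previous-trial corrections leave much of it intact, because the label often last appeared further back.

Before cleaning the file, group it by observer, block and label, preserving trial order. Enter +0.5 when the preceding row's keypress equals the current correct key, and −0.5 otherwise. Remove each group's first row, plus errors, post-error trials and trials whose label last drew an error. If counterbalanced block order moderates the effect, analyse opening blocks separately.

Fit a multilevel congruency-by-block model, add the new column, and compare the interaction's estimates and intervals. If nothing remains, memory for one episode is sufficient. A residue cannot separate control from contingency learning. Support for this account is uneven, so check your own shrinkage against the predicted amount.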